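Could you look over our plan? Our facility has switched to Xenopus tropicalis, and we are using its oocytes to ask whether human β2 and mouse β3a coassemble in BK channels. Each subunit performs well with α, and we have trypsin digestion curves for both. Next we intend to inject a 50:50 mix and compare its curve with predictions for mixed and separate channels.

Calibrate the competition first. In the usual oocyte system, that mix looks essentially like β2, despite β3a working well alone and inactivating two to three times faster. The cause is unknown, so retitrate in your frogs.

With β2:α near 1:1, add β2:β3a groups at 1:4, 1:8, 1:12 and 1:24, using one oocyte batch and cRNAs made in parallel. In both predictions, replace the injected β2 fraction with p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the doses. Fit each model to all curves at once, varying only the shared β2 advantage s, and compare residuals in every group.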